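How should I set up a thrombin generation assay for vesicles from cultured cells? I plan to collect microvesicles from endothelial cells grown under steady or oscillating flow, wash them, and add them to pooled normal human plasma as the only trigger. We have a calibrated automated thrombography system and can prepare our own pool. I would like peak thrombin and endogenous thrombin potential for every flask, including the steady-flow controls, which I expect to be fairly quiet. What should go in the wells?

**Best answer:** Each curve reflects a trigger working against the plasma's inhibitors, and tissue factor pathway inhibitor (TFPI) damps weak triggers. With washed vesicles from healthy human plasma, most curves are unfinished at 90 minutes, even without corn trypsin inhibitor (CTI). That leaves no thrombin potential and an overestimated peak. If your controls behave similarly, dropping them would bias the comparison.

The remedy for plasma vesicles is to block TFPI in CTI-free plasma. It isn't established for cultured-cell vesicles, so try it on your quietest preparation first.

Collect the pool without CTI in tubes causing little contact activation, such as Monovette 0.106 M citrate. Incubate it with inhibitory anti-human TFPI antibody. One against the C-terminus works at 100 µg/mL for 15 minutes at 37°C. Add no phospholipid, which shrinks group differences.

Mix 70 µL treated plasma, 10 µL vesicles and 20 µL Tris-buffered saline with 0.5% albumin. Warm for 10 minutes at 37°C, add calcium and fluorogenic substrate, and record for 90 minutes, using treated plasma for calibrators too. If that curve finishes and a vesicle-free blank in treated plasma stays flat, run all the flasks this way.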